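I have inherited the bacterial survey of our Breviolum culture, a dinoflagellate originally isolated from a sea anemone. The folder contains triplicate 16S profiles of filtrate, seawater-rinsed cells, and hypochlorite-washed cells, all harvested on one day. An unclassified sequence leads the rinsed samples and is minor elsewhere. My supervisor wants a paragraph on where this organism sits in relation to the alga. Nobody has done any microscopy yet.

What matters most is that I do not turn loss after bleaching into a location. A bacterium living inside algae can go from about a third of reads to less than 5%. Hypochlorite might damage DNA within the host, or the bacterium might multiply inside while a more numerous stage sits outside. Either effect would repeat in all my triplicates.

The evidence behind this caution is thin, and DNA damage has not been demonstrated, so I have no correction factor. Real surface bacteria decline too. I need to check our culture directly.

1. I will base association on rinsed cells versus filtrate, without reading the bleached-to-rinsed ratio as the share inside.
2. I will place the sequence in a phylogenetic tree. Membership of an obligately intracellular group, such as the chlamydiae, would favor internal replication.
3. I will sequence 18S in case another eukaryote in the flask is the actual host.
4. I will run fluorescence in situ hybridization (FISH) with a taxon-specific probe and an antisense control. Orthogonal views of confocal stacks will separate internal from wall-bound signal. This is the deciding step, and I will confirm it by transmission electron microscopy if I can.
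5. I will examine many cells, since a taxon that dominates reads may occupy only a minority of hosts. With digital PCR and FISH flow cytometry, I can calculate bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). That count includes attached bacteria.
6. I will harvest throughout the growth curve, because relative abundance can shift more than threefold.

Today's paragraph will give both cell fractions' percentages and say: "This taxon is closely associated with Breviolum, and its location is unresolved. Its depletion is compatible with surface attachment, intracellular residence with an extracellular stage, or loss of internal DNA during washing." I will leave out "epibiont" and "predominantly external."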